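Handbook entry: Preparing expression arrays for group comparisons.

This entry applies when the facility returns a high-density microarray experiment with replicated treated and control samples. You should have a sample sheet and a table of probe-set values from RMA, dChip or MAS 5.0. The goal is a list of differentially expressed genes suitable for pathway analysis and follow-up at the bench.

1. Put the values on the log2 scale and delete control probe sets, leaving N rows. Calculate each row's mean r, trimming 25% from each tail so that odd arrays cannot dominate.

2. Always inspect M-versus-A plots with lowess curves before testing. For groups, plot the difference of means against their average. For each array x, plot M = x − r against A = (x + r)/2. Even RMA can leave intensity-dependent distortion, particularly when regulation runs mainly one way, and it can supply most of a long hit list. Ordinary scatter plots can hide it.

3. Go straight to testing if the clouds lie along zero, since correction will add little. Continue if they slope or curve. A fold-change filter is no substitute, because the artifacts' small p-values still make the FDR adjustment optimistic.

4. Rank rows within arrays and remove the (N − 5000)/4 with the greatest rank variance across all arrays. Stable rank marks a probably unchanged gene.

5. Re-rank and remove that many again, three more times, leaving 5,000. Re-ranking undoes displacement by regulated genes. Sets of 500 or fewer give erratic fits.

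6. Fit each array's lowess curve f(A) to M at span 0.25, using this one invariant set throughout. Including every gene risks flattening real biology.

7. Verify that the curves track the invariant points. Where coverage is uneven, widen the span toward 0.5 for stability and recheck the extremes.

8. Interpolate and compute x − f(A) for every row, because the distortion affects genes outside the set too.

9. Confirm flatter plots and reduced average replicate variance, then test. Save the lists from before and after, since hits may be gained or lost.

10. Record the limits. The procedure requires many unchanged genes across intensities, leaves gene-specific batch effects, and cannot recover uniform global shifts. Its support comes from Affymetrix data and simulations, so check step 9 closely on other platforms.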